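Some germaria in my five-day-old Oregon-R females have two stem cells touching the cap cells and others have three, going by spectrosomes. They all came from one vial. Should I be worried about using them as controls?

No, two or three germline stem cells per germarium is just what you'd expect in five-day-old wild-type females, and the number varies even within one ovary. They're fine as controls.

Keep counting cells that touch the cap cells and have an anterior spectrosome. Check through the stack, because a stem cell still joined to its daughter can show a stretched or two-part spectrosome and get counted twice.

Match your experimental females for age, temperature and yeast feeding, and for genetic background where possible. I'd score roughly 50 to 100 germaria from ten or so females per group, recording which fly each came from, and repeat from independent vials for the final comparison.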